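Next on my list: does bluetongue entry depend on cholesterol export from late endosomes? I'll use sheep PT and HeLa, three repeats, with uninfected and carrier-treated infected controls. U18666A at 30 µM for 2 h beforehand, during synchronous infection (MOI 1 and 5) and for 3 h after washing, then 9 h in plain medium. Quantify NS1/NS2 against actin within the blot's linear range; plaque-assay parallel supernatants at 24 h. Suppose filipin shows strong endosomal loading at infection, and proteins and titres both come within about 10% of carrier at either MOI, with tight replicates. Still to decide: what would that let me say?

Strong filipin loading shows that cholesterol export was impaired when the virus arrived, so the question is whether an entry defect could have been hidden.

U18666A might also inhibit replication after entry. That would confound a decrease in protein or titre, but there is no decrease to explain, and such inhibition would add to an entry defect.

Washout deserves more thought, because stalled virions might resume entry in plain medium. However, this cationic amphiphile accumulates in cells, and stored cholesterol takes hours to clear. Even immediate recovery would cost blocked virions about three of their twelve hours. Titres might catch up by 24 hours, but NS1 and NS2 should still be accumulating at twelve, so a linear blot would be unlikely to come within 10% of carrier. Agreement at MOI 1 also argues against excess virus masking a substantial block.

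The result would support saying that productive bluetongue entry in PT and HeLa cells does not appreciably require U18666A-sensitive, NPC1-mediated cholesterol export and tolerates late-endosomal cholesterol accumulation under these conditions. It would not exclude a brief delay, or show that entry is independent of cholesterol itself or of late endosomes.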